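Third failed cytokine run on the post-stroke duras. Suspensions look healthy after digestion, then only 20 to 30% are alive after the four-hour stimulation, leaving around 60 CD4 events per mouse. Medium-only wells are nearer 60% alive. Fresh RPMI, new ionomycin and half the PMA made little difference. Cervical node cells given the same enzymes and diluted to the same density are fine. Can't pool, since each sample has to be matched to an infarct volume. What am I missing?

My best bet is the order of your steps. Dural cells can survive stimulation much better in intact tissue, possibly because digestion leaves them fragile. Losing 40% in medium alone fits that, and healthy nodes don't rule it out.

Peel the dura gently and stimulate it whole for four hours in RPMI with 10% FCS, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin. Then digest for 30 minutes at 37°C in 2.5 mg/mL collagenase D with 125 µg/mL DNase, keeping brefeldin in since its block is reversible. Spin down the stimulation medium to recover stray cells, combine, filter and stain.

Some loss may only be apparent. Check viability within CD45+ Thy1.2+ events in your existing files if you can, since PMA kills neutrophils, which increase after stroke. PMA also lowers surface CD4, so stain it after permeabilization or gate TCRβ+ CD8-negative cells.

The size of the gain is uncertain, so compare both orders on spare duras with identical reagents, checking cytokine signal and counting live T cells with beads.

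If it doesn't help, digest first for 20 to 30 minutes in about 1 mg/mL collagenase D with DNase. Wash twice and rest for one to two hours in RPMI with 10% FCS and 50 µM mercaptoethanol. Then titrate the ionomycin, often the more toxic component. Try 250 and 500 ng/mL for three hours, with brefeldin as the only transport inhibitor. Include a well with 100,000 congenic or dye-labeled splenocytes, which cut handling losses and, if they die too, implicate the digest.

Even a good dura may yield only a few hundred CD4 cells. If counts stay low, cytokine qPCR or RNAscope preserves your pairing with infarct volume.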